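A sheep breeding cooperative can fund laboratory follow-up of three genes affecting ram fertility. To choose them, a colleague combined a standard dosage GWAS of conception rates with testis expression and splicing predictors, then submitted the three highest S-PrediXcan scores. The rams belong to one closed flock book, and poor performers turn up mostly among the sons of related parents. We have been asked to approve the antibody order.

This shortlist could spend the budget on weak candidates while omitting the main loci. Poor sons of related parents suggest recessive alleles, which a dosage scan can miss, and the gene ranking inherits those omissions.

Before ordering, rerun the relationship-adjusted GWAS with an indicator for alternate homozygotes and then one for reference homozygotes. Exclude alleles and tested homozygotes below about 0.5%. Retain the lower-P test at every variant, changing the sign when the reference indicator wins. At loci where this outperforms dosage, use these complete recessive statistics for S-PrediXcan and colocalization alike. Elsewhere, retain the additive results. The predictors need no retraining, since a carrier can have altered transcripts and normal fertility.

Rebuild the shortlist from expression or splicing hits that pass their separate Bonferroni thresholds and reach PP.H4 above 0.8 at genome-wide significant peaks. This approximation has had little validation, so examine inflation outside the peaks and plot fertility and transcript measures by genotype. If several genes share one peak, treat them as unresolved alternatives when allocating the money.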